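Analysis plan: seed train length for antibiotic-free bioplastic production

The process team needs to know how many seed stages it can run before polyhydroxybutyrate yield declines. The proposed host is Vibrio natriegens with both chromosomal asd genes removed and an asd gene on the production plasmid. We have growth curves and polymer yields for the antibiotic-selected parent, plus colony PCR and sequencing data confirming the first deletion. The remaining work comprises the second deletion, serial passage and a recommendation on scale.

Construction order. Every retention estimate depends on a true double mutant, so the production plasmid, expressing asd1 constitutively, will enter before the second deletion. We will not schedule a plasmid-free intermediate fed diaminopimelate (DAP). Feeding appears not to replace DAP synthesis in this species, perhaps because uptake is poor, and that route would probably leave us with no strain to evaluate.

Editing. The plasmid copy will lack the guide target and homology arms. We will edit on ordinary salt-supplemented medium, selecting for the compatible production and editing plasmids. Because evidence against rescue is limited to one background, we will also edit an empty-vector strain on DAP. Deletions arising only with complementation will point to failed rescue.

Eligibility. Clones will qualify through PCR from outside the arms and sequencing, with no chromosomal asd remaining. DAP dependence is uninformative in complemented cells, and an overlooked chromosomal copy would let plasmid-free cells multiply.

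Decision. After curing the editing plasmid, we will passage without antibiotics, counting log2(dilution factor) generations per regrowth to the same density. We will recommend the longest seed train for which plasmid retention and yield meet specification, including the generations spent in production.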